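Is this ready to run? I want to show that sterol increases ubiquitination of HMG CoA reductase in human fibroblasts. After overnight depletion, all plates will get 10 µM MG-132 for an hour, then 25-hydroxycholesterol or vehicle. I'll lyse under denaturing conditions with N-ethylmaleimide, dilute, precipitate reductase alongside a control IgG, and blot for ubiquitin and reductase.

Dosing every live sample with a detection aid is worth a pause, since the aid can reshape what you then call normal. A fluorescent signalling sensor, for instance, can disrupt the clumping of the squid symbionts that carry it. With reductase, MG-132 can weaken UBIAD1 association while making bait and Insig-1 look better, which is why partner searches should use a brief stimulus without it.

That trap requires you to be drawing conclusions about bound partners. You are measuring ubiquitin covalently attached to the bait, with partners deliberately stripped away. The proteasome would destroy the very molecules you want, so inhibiting it is appropriate.

Run it as written, with MG-132 in both arms, and look for a stronger high-molecular-weight ubiquitin smear relative to recovered reductase after sterol.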